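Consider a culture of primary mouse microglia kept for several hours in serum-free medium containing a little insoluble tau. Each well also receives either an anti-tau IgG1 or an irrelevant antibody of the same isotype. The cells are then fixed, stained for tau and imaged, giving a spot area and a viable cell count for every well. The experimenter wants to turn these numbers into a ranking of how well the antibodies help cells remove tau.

Let tau enter at rate u and be degraded with rate constant k. In a simple model, cellular tau T follows dT/dt = u − kT, so T = (u/k)(1 − exp(−kt)). With time, T approaches u/k. Brightness would rank uptake reliably only if all antibodies left k equal.

They do not, because Fcγ receptor engagement promotes lysosomal clearance. If k rises enough, T falls despite continued entry, often to around half of control. Without engagement, complexes apparently enter while k stays low, and T can roughly double. Choosing the brightest wells can thus reverse the ranking.

Estimate T by S, the above-background spot area per viable cell. Cancel preparation differences by taking R = S(candidate)/S(isotype) within each culture, then rank by 1 − R across doses and three preparations.

Reduced entry or a hidden epitope would also lower S. To test for these, use an effectorless variant with identical variable domains, which should restore the signal. The balance of u and k is known for few systems, so repeat this test whenever conditions change.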